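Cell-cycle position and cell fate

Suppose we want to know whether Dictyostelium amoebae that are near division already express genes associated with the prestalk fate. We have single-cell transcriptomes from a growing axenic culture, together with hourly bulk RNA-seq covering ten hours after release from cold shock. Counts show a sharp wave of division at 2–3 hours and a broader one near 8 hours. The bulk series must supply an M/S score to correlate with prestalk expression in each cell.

The sign of that correlation depends on which samples define M/S. Choose genes that peak at 5–7 hours, ahead of the second division, and significantly exceed their 3-hour levels. The first wave, although tighter, poorly reproduces the normal M/S program. Transcripts also precede division, so by 3 hours G2 growth genes are peaking. A score centered there can measure growth and invert the link to fate. Evidence for these hours is limited, so first confirm that the single cells' cytokinesis cluster has markers peaking in your chosen window.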